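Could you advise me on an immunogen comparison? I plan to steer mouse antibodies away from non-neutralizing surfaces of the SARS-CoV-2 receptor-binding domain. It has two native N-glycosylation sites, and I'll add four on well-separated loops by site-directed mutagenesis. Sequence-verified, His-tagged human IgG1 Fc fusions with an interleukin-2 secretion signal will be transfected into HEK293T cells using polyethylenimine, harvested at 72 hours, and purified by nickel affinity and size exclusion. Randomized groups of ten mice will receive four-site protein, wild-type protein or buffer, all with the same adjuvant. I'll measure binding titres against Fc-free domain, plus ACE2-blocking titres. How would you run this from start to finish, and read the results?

An ELISA responds to any antibody that sticks to the coated material. Fc-free domain excludes anti-human-Fc antibodies, but a shared His tag or linker could still add signal, so the coating antigen should lack both. ACE2 blocking reports obstruction of the receptor and misses some neutralizing antibodies. Neither assay directly reports masking.

Sequencing confirms the new sites but not their occupancy. If they were all empty, the protein would still purify and shift with PNGase F, because the native sites and Fc carry glycans. However, exposed, separated N-X-T sites without proline at X are usually well used in HEK293T cells. At an illustrative 90% occupancy each, only two-thirds of domains carry all four glycans, yet each target is covered on nine in ten. That should preserve steering, whereas a mostly empty site would lose its contribution. Misfolding could also lower titres, but it would tend to reduce blocking too, and loop substitutions are often tolerated.

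The plan is sound. Express and purify both proteins in parallel, keeping the Fc dimer peak. Confirm comparable ACE2 and conformational antibody binding, reduced binding by antibodies to the masked surfaces, and slower gel migration than wild type. Glycopeptide mass spectrometry will resolve individual sites. Check endotoxin and match doses by polypeptide content. Pre-bleed, prime, boost at three weeks and bleed two weeks later, then titrate each serum against wild-type and four-site domains and in the blocking assay. Steering should give maintained or higher blocking, more blocking per unit of wild-type binding, and less preference for wild-type antigen than wild-type-immunized sera show. Unchanged ratios indicate no detectable steering, while proportional falls in both titres indicate a weaker immunogen. Buffer sera define background, and any claim of better neutralization needs a neutralization assay.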